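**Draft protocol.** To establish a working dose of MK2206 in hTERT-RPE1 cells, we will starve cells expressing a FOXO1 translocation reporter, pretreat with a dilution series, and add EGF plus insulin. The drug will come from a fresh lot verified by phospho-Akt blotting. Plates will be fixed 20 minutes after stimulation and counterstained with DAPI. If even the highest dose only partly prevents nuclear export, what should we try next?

**Comments.** Degraded drug would be the usual suspect, but this lot is fresh and verified. Consider instead that the assay takes a single snapshot of a downstream event while the cell is reacting to a sudden change. When several routes briefly converge on that event, completely closing one looks like partial inhibition.

In starved MCF10A cells given EGF plus insulin, some export of this reporter survives full Akt inhibition, probably because other kinases contribute. It subsides in roughly an hour, and only then is the readout Akt-specific. If RPE1 cells share this behaviour, we could reject a working drug or push it to doses with off-target effects. Their timing needs its own measurement, so examine that before raising the dose.

1. Image live cells for an hour before stimulation and six hours afterwards. Include unstimulated wells, and stimulated wells pretreated with vehicle, MK2206 or ipatasertib.
2. Look for a passing rise followed by a low trace under each drug, while vehicle wells stay high. That rise alone would not mean failure.
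3. At each time, divide the median change in cytoplasmic-to-nuclear ratio under each drug by the change with vehicle.
4. Move fixation to a time when both fractions stay near zero, perhaps two hours.
5. Repeat the dilution series there, and choose the lowest fully effective dose.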